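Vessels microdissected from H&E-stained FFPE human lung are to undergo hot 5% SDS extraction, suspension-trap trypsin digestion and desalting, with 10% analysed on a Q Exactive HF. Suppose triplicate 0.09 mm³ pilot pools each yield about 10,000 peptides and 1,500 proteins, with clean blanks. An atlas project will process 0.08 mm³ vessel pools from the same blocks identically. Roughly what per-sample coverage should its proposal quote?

I start with what SDS extraction and suspension trapping were developed on: cell lysates and fresh tissue, where protein is plentiful, soluble and largely unmodified. These vessels meet those conditions only partly. Formalin has crosslinked their proteins, staining has added dyes, and much of the wall is collagen and elastin, which extract poorly. That would make me wary of borrowing a coverage figure from cultured cells. But the pilot used stained vessels from the same blocks and the same workflow, so those penalties are already in its numbers.

Could the smaller input push the samples below a detection threshold? Going from 0.09 to 0.08 mm³ removes about 11% of the tissue. At a rough 50 to 100 µg of protein per cubic millimetre, each pool would contain 4 to 8 µg, and a tenth would be 400 to 800 ng before losses. Recovery may be low enough for input to matter, but an 11% drop in signal mainly removes peptides that were already marginal. Even if a fixed surface loss consumed half the pilot material, the recovered amount would fall by only about 22%. Identifications usually fall less than proportionally, so I would need something nearer a halving of input to expect substantially different coverage.

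I also wonder whether equal volumes contain equal amounts of cellular wall, since lumen and matrix content vary between vessels. That will spread individual results, but with the same blocks and dissection procedure I see no reason for a systematic shift.

I would quote roughly 9,000 to 10,000 peptides and 1,400 to 1,500 proteins per sample, essentially the pilot coverage with a small allowance for lower input. The proposal should say that this rests on triplicate 0.09 mm³ pools, with 10% injected and the same search settings.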